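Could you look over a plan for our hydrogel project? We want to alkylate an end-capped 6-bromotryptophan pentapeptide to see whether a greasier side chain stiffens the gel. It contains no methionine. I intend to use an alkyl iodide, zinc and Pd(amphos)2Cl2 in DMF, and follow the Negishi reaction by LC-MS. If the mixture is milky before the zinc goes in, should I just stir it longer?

Milkiness before adding zinc points to undissolved peptide. Capped bromotryptophan pentapeptides that dissolve poorly in DMF often give little coupled product, so change the solvent. DMSO dissolves them, and with the bromine at position 6, DMF-rich DMF/DMSO mixtures give high product levels with little debromination. Read the product peak on your LC-MS, since loss of bromide also includes debromination. Take up your peptide in anhydrous 3:2 DMF/DMSO, degas it with argon for 30 minutes, and run the coupling in that mixture at 40 °C for 24–48 hours.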